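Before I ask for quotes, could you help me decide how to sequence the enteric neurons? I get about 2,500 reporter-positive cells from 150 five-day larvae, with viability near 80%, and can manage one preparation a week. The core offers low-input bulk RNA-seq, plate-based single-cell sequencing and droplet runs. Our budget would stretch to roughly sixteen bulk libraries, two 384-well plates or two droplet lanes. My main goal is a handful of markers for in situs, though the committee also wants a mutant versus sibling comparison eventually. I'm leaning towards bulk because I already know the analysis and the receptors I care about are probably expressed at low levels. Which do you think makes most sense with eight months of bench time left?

I'd go with bulk. It suits both finding in situ markers and detecting scarce receptors, and sixteen libraries will cover a replicated mutant comparison. Two droplet lanes would give you perhaps 1,000 cells each after losses, with patchy receptor detection and little replication.

Pilot the sort first, since abundant transcripts from a few co-sorted pancreatic cells can outrank real markers. Set gates using reporter-negative siblings and run qPCR for trypsin and elastase. If these are enriched, tighten the gate, remove the pancreas or add a second label.

Spend eight libraries on four independent preparations, each with positive cells and matched negatives. Keep eight for four mutant and sibling pairs, sorting each pair on the same day. Check now that you can identify mutants before pooling, since needing to genotype live larvae could set your schedule.

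Sort live singlets through a 100 micron nozzle straight into lysis buffer and store at minus 80 until each set is complete. Ask for quotes on a Smart-seq style preparation with about 25 to 30 million reads per library. If the reporter also labels neurons outside the gut, dissect the guts first.

Allow about six weeks for the pilot and first collections and six for sequencing and analysis, leaving five months for in situs and mutants. Confirm that phox2bb, ret and elavl3 are enriched, set aside digestive enzymes and genes tracking them across replicates, then test around ten candidates.

Plates would be better if contamination persists or your markers must distinguish neuronal subtypes, which bulk averages together. Even then, look at the published zebrafish enteric single-cell datasets first. They may let you start making probes straight away.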